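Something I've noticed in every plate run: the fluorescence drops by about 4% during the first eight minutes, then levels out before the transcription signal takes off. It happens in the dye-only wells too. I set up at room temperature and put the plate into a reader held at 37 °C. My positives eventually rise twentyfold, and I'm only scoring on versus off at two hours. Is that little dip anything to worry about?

No, that dip is nothing to worry about. It is almost certainly the plate warming from room temperature to 37 °C. Most dyes fluoresce a little less when warm, and eight minutes is a typical time for a plate to equilibrate. Seeing it in the dye-only wells shows that it doesn't depend on transcription, and the leveling off fits warming better than photobleaching, which would normally continue as you kept reading.

A 4% shift that ends in the first few minutes won't affect an on/off call based on a twentyfold rise, so carry on as you are. Score the two-hour readings against no-trigger or no-template controls on the same plate, which have been through the same temperature change. If you normalize each well to its starting signal, take that baseline at about ten minutes, after the dip and before the rise.

If you ever want cleaner curves for a figure or need early rates, warm the sealed plate in the reader for ten minutes, then start the reactions with a small volume of polymerase. For your current scoring, that extra step isn't needed.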